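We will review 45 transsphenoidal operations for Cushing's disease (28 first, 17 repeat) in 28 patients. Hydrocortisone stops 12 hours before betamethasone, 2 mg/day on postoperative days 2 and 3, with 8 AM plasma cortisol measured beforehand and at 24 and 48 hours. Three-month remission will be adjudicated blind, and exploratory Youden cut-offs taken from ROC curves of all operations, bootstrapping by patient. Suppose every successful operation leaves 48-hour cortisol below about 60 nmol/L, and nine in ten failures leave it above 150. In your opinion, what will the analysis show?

Residual hydrocortisone could falsely raise cortisol, but its half-life is roughly 90 minutes, and the 48-hour sample comes about 60 hours after withdrawal. Betamethasone cross-reacts little in usual cortisol assays. Repeat operations are not independent, which bootstrapping by patient addresses.

The analysis should therefore show excellent discrimination at 48 hours, with an area under the curve of roughly 0.9 to 1.0. The Youden cut-off will probably lie near 60 nmol/L or in the gap up to 150, although this small sample will locate it imprecisely. Low cortisol should identify three-month remission with about 100% sensitivity and 90% or better specificity, with the occasional suppressible failure misclassified as remission.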